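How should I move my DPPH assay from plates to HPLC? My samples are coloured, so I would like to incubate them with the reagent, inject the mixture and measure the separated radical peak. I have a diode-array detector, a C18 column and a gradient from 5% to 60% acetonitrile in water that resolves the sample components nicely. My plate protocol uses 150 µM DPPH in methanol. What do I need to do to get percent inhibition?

Before running any samples, inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM, with exactly the gradient and injection volume you intend to use. A water-rich separation turns part of the radical into its reduced form, DPPH-H. Your 150 µM will probably vanish, and even 1 mM can leave no radical peak. Shortening the run will help little, because water content matters much more than time.

Leave acid out of the eluent for all of this, since acetic acid can create extra peaks and spoil the separation of the two forms.

For each injection, divide the radical area at 517 nm by the DPPH-H area at 330 nm. DPPH-H is the earlier peak, with no 517 nm band. Plot that ratio against concentration and pick a concentration where the curve has flattened, making sure the detector is not saturating. A sensible first guess is 2.5 mM, but it rests on a single column, so trust your own plot. Redo it whenever the column, gradient or injection volume changes.

Next, raise your sample concentrations to match. Five volumes of 3 mM DPPH plus one volume of 3 mM standard give 2.5 mM radical and 0.5 mM antioxidant. Make the control with solvent in place of the standard, and incubate everything equally, say for 50 minutes. Strong antioxidants will consume most of the radical, so dilute them for dose–response curves.

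At 517 nm, percent inhibition is 100 × (control area − sample area)/control area. Expect this to run roughly a tenth too high even at 2.5 mM. For absolute values, convert areas to concentrations first, staying inside your calibrated range. Look at the intercept, because a good R² can conceal the loss.

Finally, confirm that mixing DPPH with inactive flavone changes neither peak and, if you can, that a less aqueous start gives similar inhibition.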